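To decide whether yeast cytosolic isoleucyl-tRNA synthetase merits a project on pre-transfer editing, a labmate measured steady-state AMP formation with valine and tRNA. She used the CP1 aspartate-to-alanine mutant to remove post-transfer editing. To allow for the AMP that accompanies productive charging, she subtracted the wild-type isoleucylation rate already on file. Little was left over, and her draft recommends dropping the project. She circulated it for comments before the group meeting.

The recommendation is premature, because the subtraction assumes that the mutant charges tRNA as fast as the wild type. Distance from the synthetic site does not guarantee that. Expect this yeast mutant to aminoacylate severalfold more slowly in the steady state. Subtracting the wild-type rate can then remove far too much and hide real editing.

She should run parallel reactions with the mutant, valine and tRNA under identical conditions, following AMP in one and Val-tRNA in the other. Each productive charging event yields one AMP, so a ratio k(AMP)/k(Val-tRNA) near one means that no pre-transfer editing is detectable. If the ratio is clearly higher, the editing rate is k(AMP) − k(Val-tRNA). A further reaction without tRNA will show whether that activity depends on tRNA.

Dividing the filed rate by a guessed factor cannot replace these measurements. Nor would slow charging prove that transfer is slow, since product release can limit turnover. The decision on the project should wait for the mutant's own pair of rates.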